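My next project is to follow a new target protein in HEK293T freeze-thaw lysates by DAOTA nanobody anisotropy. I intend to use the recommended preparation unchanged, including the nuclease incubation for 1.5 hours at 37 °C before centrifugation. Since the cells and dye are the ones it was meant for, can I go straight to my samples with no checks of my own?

I can expect the complete step to lower the background that spinning leaves behind. I can't assume that it reaches buffer level, or that my protein survives the warmth. I'll therefore divide one lysate between ice, warmth alone and warmth with nuclease, spin them, and read an irrelevant DAOTA probe against buffer. That shows whether my digestion worked and whether incubation itself contributes. I'll blot for my target too. If it holds up, I'll keep the full treatment and calculate my detection limit from treated, target-free lysate at sample strength.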